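Normal macrophage numbers in an inflamed mouse abdomen seem to prove normal migration. Yet poorly moving cells can give the same count, possibly because they both arrive and leave slowly. Any census has this weakness, since it records the balance of two flows and measures neither.

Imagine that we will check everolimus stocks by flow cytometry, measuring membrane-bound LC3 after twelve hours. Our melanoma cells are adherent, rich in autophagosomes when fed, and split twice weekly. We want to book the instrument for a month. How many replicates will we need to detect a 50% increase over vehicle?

The cytometer takes a census too, with autophagosome formation for arrival and lysosomal digestion for departure. Whereas the macrophage flows may both slow, ours may both quicken. If digestion gains more, no number of replicates will find that increase, and good stocks will fail.

An active mTOR inhibitor can lower LC3 this way in renal carcinoma cells with high basal flux. Whether melanoma cells do likewise needs checking, so book a pilot first. Run trusted everolimus and vehicle, with and without chloroquine, three times independently at fixed density. Confirm that drug alone removes phospho-S6, that chloroquine alone accumulates LC3, and that chloroquine prevents any fall in viable cells. Then set your acceptance range and replicate number from the direction and scatter of the treated-to-vehicle ratios.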